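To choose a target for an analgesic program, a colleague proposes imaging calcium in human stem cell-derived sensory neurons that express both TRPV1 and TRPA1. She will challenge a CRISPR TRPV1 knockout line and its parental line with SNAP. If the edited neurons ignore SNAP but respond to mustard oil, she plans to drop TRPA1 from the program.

Comparing an edited line with its parent is routine, but it assumes that the edit removes only the target channel's responses. That assumption fails for SNAP in unsensitized cultured mouse sensory neurons. There, TRPV1 knockouts lose almost the entire TRPA1 component while staying sensitive to mustard oil, whereas a TRPV1 antagonist leaves most of that component intact. Her rule could therefore discard a relevant target and overstate what a TRPV1 drug would achieve.

The effect is unproven in human neurons, and reports from labs using different stimuli conflict, so her own lines need testing. The first addition should be parental neurons exposed to 1 µM BCTC, beginning three minutes before SNAP. She can start with 3 mM SNAP for five minutes and measure how many cells respond, and how strongly, in all three conditions. She should verify full blockade with capsaicin and challenge any surviving SNAP response with 100 µM AP-18.

Matching results from editing and BCTC on both measures would justify her original interpretation. If BCTC leaves an AP-18-sensitive response, TRPA1 stays in the program.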